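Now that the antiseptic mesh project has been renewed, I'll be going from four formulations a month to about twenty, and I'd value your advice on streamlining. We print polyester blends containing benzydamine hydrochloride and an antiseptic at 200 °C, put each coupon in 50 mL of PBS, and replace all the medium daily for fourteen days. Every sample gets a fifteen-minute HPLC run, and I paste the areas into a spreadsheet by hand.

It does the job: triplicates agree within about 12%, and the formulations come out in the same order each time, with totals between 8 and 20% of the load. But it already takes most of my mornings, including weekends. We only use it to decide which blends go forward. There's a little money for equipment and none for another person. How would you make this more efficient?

I'd cut the sampling first, since twenty formulations in triplicate would mean 840 injections a month. Check in your existing data whether cumulative release at day three or seven picks the same winners as day fourteen. If so, screen for that long and reserve the full test for finalists.

Start on Mondays and replace the medium on days 1, 2, 4 and 7, which frees your weekends. Run four old formulations this way to confirm the ranking holds, keeping both drugs below about a third of their solubility in PBS. Measure that on powder heated as in printing, since some hydrochlorides become less soluble, which can mask differences between blends. If it falls short, run the four with 2 wt% Tween 20 added too, and screen in that if it separates them better. Keep the triplicates, include a reference blend each round, and treat differences within your 12% scatter as ties.

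For ranking on totals, pool equal aliquots from each coupon's collections and inject once, bringing you to 60 sample injections a month. Keep day one separate if burst matters. Run them overnight and export the areas as a CSV into a spreadsheet template.

Spend the money on a bottle-top dispenser and racks, then a 50 mm core-shell column, which may bring runs down to about five minutes.

With most of the load unreleased, extract a fresh and a spent coupon from each finalist. Low release is common for polyesters, but this confirms that both drugs survived printing at 200 °C and the balance is still inside.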